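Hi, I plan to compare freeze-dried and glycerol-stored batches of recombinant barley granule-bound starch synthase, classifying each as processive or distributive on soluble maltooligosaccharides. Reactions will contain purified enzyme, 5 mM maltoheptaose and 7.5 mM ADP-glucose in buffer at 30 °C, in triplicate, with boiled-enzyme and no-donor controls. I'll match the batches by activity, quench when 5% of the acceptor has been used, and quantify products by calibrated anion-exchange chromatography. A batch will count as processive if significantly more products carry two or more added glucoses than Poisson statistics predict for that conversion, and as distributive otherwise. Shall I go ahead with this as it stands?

At 5% conversion you will have used about 0.25 mM of each substrate, so donor depletion is negligible, and the modest ADP accumulation should be similar in both batches. Your no-donor control will reveal hydrolysis or disproportionation by contaminating enzymes, and the boiled control will show longer oligosaccharides already in the maltoheptaose. Calibration deals with chain-length differences in detector response.

The Poisson prediction is about 0.051 additions per chain, meaning that roughly 2.5% of products should carry two or more glucoses. That assumes every chain is an equally good acceptor. However, each addition creates a new substrate, and starch synthases can discriminate between chain lengths. The large excess of maltoheptaose keeps re-extension of released maltooctaose rare, but the prediction already accounts for that dilution. If maltooctaose were used twice as efficiently, a completely distributive enzyme would give about 5% multiply extended products. I do not know the actual preference of your enzyme, but precise triplicates could make even a smaller excess significant. Strong processivity would be obvious regardless, yet your rule would give both outcomes the same label.

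The glycerol also enters the reaction with one batch. It elutes well ahead of these oligosaccharides, so it should not obscure your peaks. It does change viscosity, water activity and protein flexibility, which could alter the balance between chain release and another addition. Whether that matters depends on your dilution, and matching activity does not equalize it. An effect of the assay solvent could then be attributed to storage history.

As it stands, the main risk is calling a distributive batch processive, so I would change the criterion before proceeding. Measure each batch's relative use of maltooctaose and maltoheptaose, and require an excess over the distributive prediction calculated with that preference. Run both batches at the same final concentration of glycerol and any freeze-drying additive, keeping the rest of your design.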